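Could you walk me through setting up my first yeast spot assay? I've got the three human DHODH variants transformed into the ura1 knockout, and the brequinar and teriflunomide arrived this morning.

Use medium without uracil, which would bypass DHODH, and start by finding the dose range.

1. Dissolve the drugs at 20 mM in DMSO.
2. Add to selective agar at 55°C, trying 0, 1, 10 and 100 µM with 0.5% DMSO throughout. Dry the plates overnight so spots stay separate.
3. Grow the variants, wild-type DHODH and empty vector controls overnight with uracil and plasmid selection. Include a URA1 strain to reveal unrelated toxicity.
4. Wash twice, adjust to an OD600 of 0.5 and make four tenfold dilutions.
5. Spot 5 µL of each, including on a uracil plate to check loading.
6. Incubate at 30°C and photograph on days two to four.

If wild-type DHODH isn't inhibited, variant growth doesn't show resistance. Suspect poor uptake or efflux, and try higher doses or a pdr5 deletion host. Lower pH may help these weak acids enter, so compare each at pH 3 and 6 with matched drug-free plates, acidifying after autoclaving and cooling.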